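Today's reading keeps returning to one idea: a growing culture fills up with whichever cells are least encumbered.

T cells carrying an HIV reporter lose integrated copies as they divide, probably because those making viral products are outcompeted. An integration inhibitor that also silences the virus probably limits that loss, so a late harvest can hide how well it blocked integration.

Gene editing with polyethylenimine has its own version. The edit is inherited and may be harmless, but its frequency can still sink, probably because the successfully edited cells were also the most poisoned by the delivery reagent.

Now for my own job.

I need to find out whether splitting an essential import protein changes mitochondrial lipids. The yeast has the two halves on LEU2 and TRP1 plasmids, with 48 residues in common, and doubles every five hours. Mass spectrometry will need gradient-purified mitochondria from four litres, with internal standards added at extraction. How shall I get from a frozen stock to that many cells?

My encumbered cells are the split ones, and the scale-up gives any rival many generations. The common segment could supply that rival by recombining into a complete gene. I'd then measure partly normal mitochondria and might miss a lipid change.

An early reading or gentler delivery helps in those other cases, but my burden is built in, and full-length protein can reappear after just one night without selection. The evidence is thin, but I won't trust viability to hold both plasmids. I'll use 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan, at 30°C, from revival plate to final flask. I'll harvest in log phase, immunoblot for both halves, and discard preparations showing the intact protein.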